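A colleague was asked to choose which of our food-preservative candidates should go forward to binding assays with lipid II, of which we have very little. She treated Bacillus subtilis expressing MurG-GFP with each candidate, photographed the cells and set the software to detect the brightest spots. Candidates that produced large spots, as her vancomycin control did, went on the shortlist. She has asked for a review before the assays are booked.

This shortlist could spend the lipid II on compounds that merely depolarize cells. Valinomycin also gives large MurG foci, apparently because fluid membrane domains cluster and carry the enzyme with them.

She should reopen the raw images, exclude cells that have lost phase density, and score the signal her threshold discarded. Small foci persisting beside large ones suggest a valinomycin-like effect. Their absence resembles vancomycin, and added cytosolic fluorescence resembles nisin, which binds lipid II and forms pores. Small foci dwindle even under valinomycin, so she needs both 10-minute and 30-minute images, at doses that slow growth by 50–70% without lysis.

These patterns come from one drug per class, so she should run all three references, giving valinomycin and its control 300 mM KCl. She should then test depolarization with both DiSC3(5) and GFP-MinD, and overlay GFP-MreB images taken 30 seconds apart. Candidates that stop unclustered, membrane-bound MreB should go forward, even if they also depolarize. Those that depolarize while MreB keeps moving can wait.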